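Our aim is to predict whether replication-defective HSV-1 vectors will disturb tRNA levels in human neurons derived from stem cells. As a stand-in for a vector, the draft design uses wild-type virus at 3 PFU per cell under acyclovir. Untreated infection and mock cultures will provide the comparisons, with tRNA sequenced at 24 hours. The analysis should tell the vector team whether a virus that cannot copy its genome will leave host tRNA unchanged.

Measure total viral RNA under acyclovir, and include an existing ICP4 mutant if one is available. In fibroblasts, acyclovir abolishes tRNA induction, whereas that nonreplicating mutant induces about as much as wild type. Inadequate overall viral expression is a more likely reason for the drug's effect than loss of particular redundant viral products. Neurons may show the same discrepancy and need their own check.

For each arm, add ERCC spike-ins to 500 ng of total RNA ahead of ribosomal depletion and sequencing. Multiply the ratio of viral mapped reads to spike-in reads by one million. Confirm that acyclovir lowers this value before commissioning any new mutant. Verify blocks by genome qPCR, analyse precursor tRNA separately, and add a harvest after 24 hours.

Induction under either block will show that replication is dispensable. Absence under both will trigger an attempt to match viral RNA by dose, since ICP4 loss also curtails expression. We will not predict unchanged tRNA for a vector from a negative acyclovir result alone.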